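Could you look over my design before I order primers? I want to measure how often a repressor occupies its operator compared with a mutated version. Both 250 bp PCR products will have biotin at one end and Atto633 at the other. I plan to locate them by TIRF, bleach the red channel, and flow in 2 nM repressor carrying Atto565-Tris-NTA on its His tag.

Add an NdeI site about six bases from the dye primer's 5′ end, checking that neither product has another. Your two labels have been reported to stick together, which would mimic repressor on DNA. A bleached dye is still attached and may still stick, so cut it off instead. Save the positions under gentle illumination, digest in the dark, rinse, and discard any remaining red spots before injecting repressor. The effect's size is unknown, so test cut and uncut mutant DNA with labeled repressor and with free label. If cutting changes nothing, skip digestion.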